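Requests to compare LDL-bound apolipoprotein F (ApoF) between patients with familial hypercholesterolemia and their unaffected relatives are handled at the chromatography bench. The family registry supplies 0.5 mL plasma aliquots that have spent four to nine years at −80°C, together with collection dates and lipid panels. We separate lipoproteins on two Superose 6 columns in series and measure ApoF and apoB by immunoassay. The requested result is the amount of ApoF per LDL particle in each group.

1. Match patients and relatives by storage time. ApoF gradually detaches from LDL in the freezer, and after years the LDL fractions alone contain very little of it.
2. Filter the plasma at 0.45 µm to protect the columns, inject 300 µL, and collect 1 mL fractions.
3. Measure ApoF in all fractions from before LDL until past albumin, because the detached protein emerges at about 96 kDa.
4. Place LDL by cholesterol and the later peaks by size standards. Cut at the ApoF valleys to keep the pools distinct, and sum concentration times volume for each.
5. **Add the LDL and 96 kDa amounts to reconstruct the original LDL-bound ApoF.** This step matters most. The HDL-associated 470 kDa peak seems unaffected by storage and stays out of the sum.
6. Divide that sum by apoB in the entire LDL peak, both in moles. Partial apoB coverage would inflate the ratio, since all the LDL contributed released ApoF.
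7. Confirm that the three peaks come within about 10% of unfractionated ApoF, to rule out major losses. Draw conclusions about groups, because the evidence is too thin to guarantee individual values.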